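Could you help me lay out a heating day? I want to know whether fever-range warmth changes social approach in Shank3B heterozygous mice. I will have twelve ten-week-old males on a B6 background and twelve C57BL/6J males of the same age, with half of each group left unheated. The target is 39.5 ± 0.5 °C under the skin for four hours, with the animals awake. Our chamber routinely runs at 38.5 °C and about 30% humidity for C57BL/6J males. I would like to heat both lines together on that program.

Your usual program is right for these animals. A change of line causes trouble when the newcomer reaches a different body temperature in the same air. C58/J males, for instance, reach your target with the chamber at only 33.5 °C and can go above 40 °C at 38.5 °C. That is why an unfamiliar strain gets a cooler trial first.

Your mice, though, are Shank3B heterozygous males on a B6 background, and they reach and hold the target at 38.5 °C just as C57BL/6J males do. Their age and your humidity also fit that setting. Turning the chamber down would risk leaving them short of the temperature you want to study.

Here is one workable way to organise it.

1. Implant subcutaneous transponders at least three days ahead, including in the unheated mice, and agree with your veterinarian the temperature at which an animal comes out.
2. Bring the chamber to 38.5 °C and about 30% humidity. Take a baseline reading from each mouse.
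3. Heat the two lines together for four hours, keeping the controls at room temperature with the same handling.
4. Read each transponder every 20 minutes to document 39.5 ± 0.5 °C in the heated mice. Remove any animal that reaches the agreed limit.
5. Inject every mouse with 0.5 ml of saline at zero, two and four hours. Include the controls so that injections do not differ between treatments.
6. Cool the chamber through 32 °C, 28 °C, 23 °C and room temperature, allowing 20 minutes at each.
7. Test social approach after the same delay in all groups, and compare the heated-versus-unheated difference between the lines.

Report the air temperature and humidity along with the body temperature records. Go ahead and run both lines together at 38.5 °C.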